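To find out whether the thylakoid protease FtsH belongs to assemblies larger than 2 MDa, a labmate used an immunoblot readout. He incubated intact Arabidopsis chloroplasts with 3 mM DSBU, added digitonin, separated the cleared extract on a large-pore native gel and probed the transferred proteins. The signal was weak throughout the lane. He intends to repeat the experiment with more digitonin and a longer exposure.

Digitonin is the customary way to protect complexes, but it barely extracts heavily cross-linked chloroplasts, whatever the detector. His FtsH probably stayed in the pellet. Extra digitonin is unlikely to help, and dodecyl maltoside frees little above 2 MDa.

He should lower DSBU to about 1 mM and solubilize with 1% SDS, trusting the covalent bonds to retain partners. The large-pore gel then needs 0.1% SDS in its cathode buffer and no Coomassie. Evidence is limited, so he should also blot the pellets and an SDS extract lacking DSBU, treating sizes as apparent.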